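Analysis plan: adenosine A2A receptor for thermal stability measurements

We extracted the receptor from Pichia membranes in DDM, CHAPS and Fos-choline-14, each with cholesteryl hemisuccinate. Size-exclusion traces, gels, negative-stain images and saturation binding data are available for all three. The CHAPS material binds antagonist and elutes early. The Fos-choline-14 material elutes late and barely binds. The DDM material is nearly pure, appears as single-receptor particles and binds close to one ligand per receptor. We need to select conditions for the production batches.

The natural first choice is to scale up the best single detergent, and we will do exactly that with DDM.

That choice fails when every detergent sacrifices either activity or the monomeric state. It can then help to let Fos-choline-14 disperse the receptor while a little CHAPS, about 0.1% and no more than the Fos-choline-14 by weight, preserves binding. Our DDM sample already consists of pure, active monomers, so a mixture has nothing to repair.

Each production batch will be assessed as follows.

1. We will keep the screening concentrations of DDM and sterol and pool only the monomer peak.
2. We will confirm purity by gel and particle size by negative stain, because oligomers can also bind ligand.
3. We will fit specific saturation binding to obtain Kd and Bmax.
4. We will calculate the apparent active fraction as Bmax in pmol/mg multiplied by mass in kDa, divided by one million.

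Batches that match the screening sample, with affinities comparable to those in mammalian membranes, will proceed to the stability measurements.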